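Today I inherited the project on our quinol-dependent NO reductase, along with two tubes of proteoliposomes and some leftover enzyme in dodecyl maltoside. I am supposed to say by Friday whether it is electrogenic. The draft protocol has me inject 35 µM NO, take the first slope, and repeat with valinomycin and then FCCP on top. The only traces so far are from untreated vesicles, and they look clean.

A rushed answer could call an electrogenic enzyme electroneutral. If valinomycin directly removed about a third of my activity, a 1.5-fold stimulation would vanish, and adding FCCP would not restore it. I don't know whether our enzyme is susceptible, so I will first test solvent, each ionophore and both together on the detergent stock. Provided FCCP changes nothing, fresh vesicles will get FCCP alone. Early slopes could also mislead me, because high NO may inhibit uncoupled vesicles most. I will divide uncoupled by coupled rates where each trace crosses 7 µM.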